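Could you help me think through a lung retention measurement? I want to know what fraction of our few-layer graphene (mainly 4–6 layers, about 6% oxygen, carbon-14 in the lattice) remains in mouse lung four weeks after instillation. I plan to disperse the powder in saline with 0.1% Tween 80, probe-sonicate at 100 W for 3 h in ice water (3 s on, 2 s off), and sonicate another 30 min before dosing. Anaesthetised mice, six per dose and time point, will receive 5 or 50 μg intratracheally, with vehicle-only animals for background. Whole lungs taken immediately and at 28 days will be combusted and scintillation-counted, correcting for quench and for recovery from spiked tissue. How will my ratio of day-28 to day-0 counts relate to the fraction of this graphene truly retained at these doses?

The ratio depends first on whether the counts follow the graphene. Carbon-14 in the lattice cannot desorb as a surface tag might, and combustion releases it whether the flakes are free, aggregated or inside macrophages. Your background, quench and recovery corrections cover the counting, while the day-0 lungs account for any dose that never reached the lung.

The long sonication made me consider whether you would be dosing a more oxidised material, which could clear differently. That would require a substantial rise from 6% oxygen. Cavitation does generate hydroxyl radicals and peroxide, but at very roughly micromolar amounts per minute, so two or three hours of active sonication supplies perhaps a few tenths of a millimole per litre. Assuming a 50 μl instillation, your suspensions contain about 8 and 80 mM carbon. Even complete reaction would therefore touch only a few percent of the carbon in the dilute suspension and ten times less in the concentrated one. The real share will be much smaller, because Tween scavenges radicals, cold dilute peroxide barely attacks graphitic carbon, and the inner layers are shielded. You will remain far from graphene oxide, which is roughly 30% oxygen or more. Sonication mainly separates and fragments the flakes, setting the size of the dispersion you dose while leaving the label in the lattice.

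For each dose, divide the mean corrected day-28 activity by the mean corrected day-0 activity. Because these are different mice, include the scatter of both groups in the confidence interval. As a rough guide, 15% variation between animals would give a relative standard error of about 9% with six per group.

Your ratio will directly estimate the fraction of deposited graphene retained at each dose, within that sampling error. A ratio of 0.5 would mean that about half remains after four weeks.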